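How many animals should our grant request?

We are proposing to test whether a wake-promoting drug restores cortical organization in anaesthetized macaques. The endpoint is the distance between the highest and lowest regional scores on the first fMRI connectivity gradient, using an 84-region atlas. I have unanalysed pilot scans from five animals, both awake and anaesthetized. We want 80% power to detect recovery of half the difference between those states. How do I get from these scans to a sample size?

Most people would run the default embedding and put its effect size into a power calculator. However, normalized angle at 10% density can miss anaesthetic contraction at this resolution, so you might request too many animals or abandon a useful endpoint.

Settle the measurement first. Prespecify cosine at 10% density, and also process the pilot with normalized angle at 10%, 50% and 90% (BrainSpace sparsity 0.9, 0.5 and 0.1). Leave alpha at 0.5, since it contributes little. Disconnected affinity graphs inflate ranges, so raise density everywhere if you find one.

Within each pipeline, calculate every animal's awake-minus-anaesthetized range. Your target effect, d, is half the mean difference divided by the standard deviation of the differences, assuming the drug contrast is similarly variable. For a crossover tested at two-sided 5%, start from n ≈ 7.85/d² + 2 and confirm with an exact paired calculation.

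Budget from the prespecified pipeline, show all four estimates, and check that their effects share a direction. Evidence for cosine remains modest and small pilots are noisy, so include a smaller-effect scenario.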